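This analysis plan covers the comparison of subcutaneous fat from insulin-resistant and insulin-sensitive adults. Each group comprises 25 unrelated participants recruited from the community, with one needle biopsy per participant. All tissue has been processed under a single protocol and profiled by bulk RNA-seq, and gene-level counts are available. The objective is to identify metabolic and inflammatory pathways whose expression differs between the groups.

Permuting sample labels can yield false enrichment when dispersion is low, as in near-identical cultures, because signal-to-noise scores then increase with read count. Our samples come from unrelated adults, among whom dispersion typically exceeds 0.1 and this dependence fades at modest counts. We will accordingly use conventional gene-set enrichment analysis. Counts will be normalized by median of ratios, genes will be ranked by signal-to-noise, and significance will be assessed with 1,000 phenotype permutations, which retain gene correlations. Dispersion estimates and a score-versus-count plot will accompany the results.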